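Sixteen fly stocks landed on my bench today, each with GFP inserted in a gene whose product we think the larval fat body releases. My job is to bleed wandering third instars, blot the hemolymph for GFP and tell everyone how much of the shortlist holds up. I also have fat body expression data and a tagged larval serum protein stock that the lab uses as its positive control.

That serum protein is so plentiful that its band will only tell me the blot worked. I need to know how often an ordinary circulating protein disappears through tag cleavage, impaired secretion or background. It could be half the time or more, though that is poorly pinned down.

So I'll order five or more proven hemolymph proteins with similar GFP insertions, including scarce and processed ones across my candidates' size range. They'll get exactly the same handling as the sixteen. For any line, I'll accept only a repeatable, correctly sized band that untagged larvae lack and that exceeds leakage from an intracellular GFP stock.

My sensitivity, s, will be known proteins detected divided by all known proteins tried, and my miss rate will be 1 − s. The benchmark is then 16 × s. Should half the panel show up, about eight confirmations would fit an entirely correct shortlist, with plenty of uncertainty from so few controls. Far fewer would suggest wrong candidates or an easier panel.

I'm tempted to strike off highly transcribed genes with empty lanes, but RNA levels may not predict detection. Those stay inconclusive too.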